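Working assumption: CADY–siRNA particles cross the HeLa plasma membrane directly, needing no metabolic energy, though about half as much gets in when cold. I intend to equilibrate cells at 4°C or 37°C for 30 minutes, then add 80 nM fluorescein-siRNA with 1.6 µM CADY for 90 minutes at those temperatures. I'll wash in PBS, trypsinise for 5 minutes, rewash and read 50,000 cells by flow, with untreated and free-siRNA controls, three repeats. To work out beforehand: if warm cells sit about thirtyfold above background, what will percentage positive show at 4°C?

Percentage positive counts the cells that cross a gate, so it depends on where the whole distribution sits relative to that gate. I'll set it to include about 1% of untreated cells, which will probably put it at roughly three times their median fluorescence. Free siRNA should stay close to background.

If warm cells sit at thirtyfold background and cold cells take up half as much, the cold cells will sit at about fifteenfold. That is a shift of only 0.3 on a log10 axis and leaves them roughly five times above the gate. With a single population of ordinary width, only the dimmest tail will drop below it.

Could cold cells instead be bright because peptide and chilling have made them leaky? To account for a positive population, the damage would have to affect most cells. HeLa cells tolerate two hours at 4°C well, and 1.6 µM CADY is a modest dose, with much of it bound to siRNA. Badly damaged cells also tend to be lost in the washes or excluded by the scatter gate, and free siRNA that merely leaked in would largely wash out again. A few damaged cells would barely move the result. Trypsin and rewashing should remove most peptide-bound material from the surface.

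The twofold difference will show in fluorescence intensity, so I'll record the background-subtracted median for each of the three repeats and expect a cold-to-warm ratio near 0.5. Similar percentages will mean that a similar share of cells took up siRNA, even though each cold cell holds less.

At 4°C, I expect nearly all cells to be positive, roughly 90–100%, the same as or just below the figure at 37°C.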